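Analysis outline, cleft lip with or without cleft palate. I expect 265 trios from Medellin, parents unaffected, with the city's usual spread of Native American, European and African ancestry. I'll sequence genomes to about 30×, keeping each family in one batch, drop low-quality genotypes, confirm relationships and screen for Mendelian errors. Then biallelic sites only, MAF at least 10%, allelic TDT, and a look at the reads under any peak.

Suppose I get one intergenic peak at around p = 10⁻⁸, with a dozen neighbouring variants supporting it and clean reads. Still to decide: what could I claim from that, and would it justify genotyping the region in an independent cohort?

My first thought is ancestry, since both allele frequencies and cleft prevalence vary among the populations that contributed to Medellin. But what is actually being compared? The TDT sets the allele a heterozygous parent transmitted against the one that same parent did not. Without a linked risk locus, each has a one-half chance whatever that parent's ancestry, so stratification cancels within every parent. Admixture can lengthen the haplotypes around a real risk locus and blur its position, but it won't create excess transmission at an unlinked site.

What might not cancel is genotyping error, because miscalls in parents and children affect the counts differently and can favour apparent transmission of the common allele. How much would I need? With roughly 200 informative transmissions, p = 10⁻⁸ means a split of about 140 to 60, some forty transmissions away from equality. That is far beyond plausible error for common variants at 30× with families batched together. A duplicated or poorly mapped segment could affect several neighbours at once, but it should also produce odd depth, allele balance or Mendelian errors. With clean reads, I consider that unlikely.

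I would therefore claim a genome-wide significant association, in the presence of linkage, between this region and cleft lip with or without cleft palate in these families, pending replication. The dozen neighbours are correlated markers of one signal, so they give technical reassurance without being independent confirmations. I couldn't yet name a causal variant or target gene, and I would expect the effect estimate to be inflated because it only just cleared 5 × 10⁻⁸. Genotyping an independent cohort is well justified. I'd type the lead variant and several regional tags, preferably in trios of similar ancestry, specify the risk allele beforehand, and size the cohort for a smaller effect than the one discovered.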